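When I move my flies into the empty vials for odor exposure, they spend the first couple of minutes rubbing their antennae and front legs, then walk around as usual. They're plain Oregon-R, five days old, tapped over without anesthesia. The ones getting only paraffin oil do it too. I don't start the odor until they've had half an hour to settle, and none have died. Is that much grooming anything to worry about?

No, that is normal. Flies groom after being knocked about or put somewhere new, and they usually start with the head, antennae and front legs. Yours stop within a couple of minutes, before any odor arrives, and the paraffin oil controls do the same, so it is simply a response to the transfer. Half an hour is ample settling time, and I would keep the protocol as it is.

A few habits will help keep the exposures consistent:

- Tap all groups over equally gently, ideally on a foam pad, and stagger the transfers so that each vial gets the same 30 minutes.
- Run odor and control groups at the same time of day, since activity and olfactory responses follow a daily rhythm.
- If the flies will be in empty vials for more than a couple of hours, give every group damp filter paper or a layer of 1% agar to prevent dehydration. Use food for overnight or longer exposures.
- Keep the oil behind mesh or in a perforated tube so that they cannot walk in it.

You may see another short burst of grooming or walking when the odor starts, which is also expected. Handle the oil controls first and keep their vials and plugs separate, as odorants cling to plastic and foam.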